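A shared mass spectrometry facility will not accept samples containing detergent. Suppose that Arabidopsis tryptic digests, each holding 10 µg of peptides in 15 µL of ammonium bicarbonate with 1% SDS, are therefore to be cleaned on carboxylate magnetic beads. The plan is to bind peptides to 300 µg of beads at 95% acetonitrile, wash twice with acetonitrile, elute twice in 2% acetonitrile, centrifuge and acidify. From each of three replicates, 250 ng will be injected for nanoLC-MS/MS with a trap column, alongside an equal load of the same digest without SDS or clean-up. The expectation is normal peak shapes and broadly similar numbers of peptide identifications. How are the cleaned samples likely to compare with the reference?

Your identifications will depend on peptides reaching the column, separating and ionising, so a shortfall could come from either leftover SDS or lost peptides. Conversely, a good count would not by itself prove that detergent was absent.

Each sample starts with 150 µg of SDS, and you will inject about a fortieth of it, equivalent to nearly 4 µg without clean-up. The trap won't rescue you, because it retains dodecyl sulfate and can pass it on during the gradient. The beads have to do the work.

Reaching 95% acetonitrile takes the volume to about 300 µL and the SDS to 0.05%, or under 2 mM. If, for illustration, you leave 5 µL behind at each removal and wash with 200 µL, liquid carryover falls to roughly one part in 100,000, which is negligible. What matters more is whether SDS travels with the beads. It dissolves poorly in dry acetonitrile, but the main separation happens while it is dilute and 5% water is present. That solvent disfavours micelles and hydrophobic binding to peptides, and the carboxylate surface offers little attraction to an anion. Some could remain paired with basic peptide groups, so removal will probably fall short of the dilution figure, but I expect the great majority to leave in the supernatant and washes.

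On the peptide side, you have 30 µg of beads per microgram of peptide, at 1 µg/µL during binding, and enough acetonitrile to drive most peptides onto them. Two nearly aqueous elutions reverse that binding, and centrifuging before acidification removes stray beads. Some peptides will bind or elute poorly, so the lists won't match exactly. Even so, if your 250 ng is based on input and recovery were only 70%, you would inject 175 ng, which should cost proportionally far fewer identifications than the mass lost. Using the same digest as the reference will reveal the combined effect of loss and interference, and three replicates will show how consistent it is.

I would therefore expect normal peak shapes and broadly similar identification numbers, perhaps slightly lower and with some change in which peptides are seen. Go ahead with the clean-up and comparison as you have planned them.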